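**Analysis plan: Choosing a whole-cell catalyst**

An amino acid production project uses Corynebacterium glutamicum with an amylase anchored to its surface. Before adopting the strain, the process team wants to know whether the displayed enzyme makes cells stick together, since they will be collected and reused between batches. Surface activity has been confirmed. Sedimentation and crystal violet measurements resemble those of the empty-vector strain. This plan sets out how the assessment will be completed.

We will centrifuge the cells and measure their escape from the pellet without resuspending it first. Cells that ignore one another in suspension and attach normally to plastic may still cling once compacted, so the existing results cannot clear the strain.

For both strains, 5 mL at OD600 0.5 will be spun in matching 15 mL tubes for 5 minutes at about 3,200 × g and 4 °C. Tubes will then roll, undecanted, at 33 rpm at room temperature. We will read the upper liquid at 0, 30, 45, 60, 90 and 120 minutes, then mix fully to check for unequal growth or lysis. Because the procedure has had little validation, we will adapt it beforehand so that control pellets erode gradually.

The endpoint is the trapezoidal area under the OD curve, from a minimum of three independent experiments. A reduction indicates resistance to dispersal, which could involve cohesion, packing or wall adhesion. We will report no meaningful effect only if the whole confidence interval for the difference falls within a tolerance specified in advance.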